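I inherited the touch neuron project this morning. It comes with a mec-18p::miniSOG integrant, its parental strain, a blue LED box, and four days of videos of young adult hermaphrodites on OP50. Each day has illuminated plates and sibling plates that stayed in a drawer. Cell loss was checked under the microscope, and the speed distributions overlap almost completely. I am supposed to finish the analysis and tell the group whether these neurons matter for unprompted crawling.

I should measure the drawer worms against transgene-free worms before interpreting that overlap. Touch neuron miniSOG can hamper crawling with no light at all, which would leave ablation little to take away. The evidence is patchy and labs disagree, so I need an answer for this particular integrant.

I'll verify that the parental background still matches, then run both strains with and without the LED, plus a mec-4 loss-of-function mutant. I'll stay with hermaphrodites on food, since males or bare plates could conceal lethargy. Shielded plates will rest for 30 minutes before a 15-minute video.

My first number will be dark integrant speed minus dark parental speed, with an interval reflecting plate and day. Then I'll subtract the parent's response to illumination from the integrant's.

A slow baseline would leave the question open, because even the insertion site could explain it. I would then need another line and acute ACR1 silencing. If both integrant groups keep pace with the parent and only the mutant lags, I can present a meaningful negative.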